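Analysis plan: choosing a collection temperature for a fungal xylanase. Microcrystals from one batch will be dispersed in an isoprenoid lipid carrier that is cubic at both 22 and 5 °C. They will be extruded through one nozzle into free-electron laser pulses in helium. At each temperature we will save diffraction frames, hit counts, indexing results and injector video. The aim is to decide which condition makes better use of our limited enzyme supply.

Ranking temperatures by the percentage of hits indexed could reject the more productive condition. Chilled cubic phase can stiffen, emerge wider and gather into lumps instead of breaking off under the pulses. The longer beam path may roughly double hits, while shots containing several crystals index less often.

Our primary measure will therefore be indexed frames per collected frame, which is hit fraction multiplied by indexed fraction, at matched flow. Because evidence for this effect is limited, we will average dozens of beam-on stream diameters per temperature and inspect unindexed hits for overlapping lattices.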